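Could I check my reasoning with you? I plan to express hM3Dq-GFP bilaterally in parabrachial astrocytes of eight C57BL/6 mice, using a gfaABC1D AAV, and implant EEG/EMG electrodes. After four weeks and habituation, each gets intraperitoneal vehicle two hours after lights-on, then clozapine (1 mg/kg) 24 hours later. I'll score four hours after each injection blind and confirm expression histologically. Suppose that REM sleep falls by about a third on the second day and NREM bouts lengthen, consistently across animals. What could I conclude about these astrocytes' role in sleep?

You're giving clozapine itself, the active drug behind many of clozapine N-oxide's off-target effects, and 1 mg/kg is well above what hM3Dq needs. At that dose it can engage native histamine, serotonin and muscarinic receptors, and less REM with longer NREM bouts is just what such a sedating drug could produce alone. All eight mice express the receptor, so neither the vehicle day nor the histology separates these explanations. Drug also always comes second.

You couldn't conclude anything about the astrocytes yet. Add GFP-only mice given identical injections, counterbalance the order, and lower the dose to roughly 0.01–0.1 mg/kg. A larger drug-minus-vehicle change in the hM3Dq group would be your evidence.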